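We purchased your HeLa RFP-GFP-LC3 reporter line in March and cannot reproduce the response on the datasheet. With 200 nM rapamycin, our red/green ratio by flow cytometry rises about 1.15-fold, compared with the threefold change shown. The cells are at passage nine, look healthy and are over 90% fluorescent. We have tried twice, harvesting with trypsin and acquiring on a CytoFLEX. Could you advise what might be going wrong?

The likeliest cause is rapamycin itself, which only partly inhibits mTORC1 and often induces autophagy weakly in HeLa. Your passage number and fluorescence give no cause for concern.

We suggest comparing vehicle, fresh rapamycin and 250 nM Torin 1 at 6 and 24 hours, since the ratio builds slowly. Include four hours in EBSS and a Torin well with 100 nM bafilomycin A1, which should block the rise. Keep cultures freshly fed and below 70% confluence, because crowded controls have higher basal autophagy. If Torin works, the line is sound and you can use that as your positive control.

If all responses are small, check sample handling. Run cells unfixed, as fixation removes the lysosomal acidity that quenches GFP. Trypsin is fine, but neutralise it promptly, keep samples on ice and acquire within an hour.

Next, check acquisition. Use the 561 nm laser if your CytoFLEX has one, since 488 nm excites RFP poorly, and compensate for GFP spillover. Calculate the median red/green ratio in live single cells, excluding the brightest, where excess reporter masks the response. Check each channel against vehicle too, since in some lines red may be degraded early enough to fall with green and flatten the ratio.

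If Torin still gives little shift, please thaw an early vial and send us your lot number, treatment times and FCS files, so we can compare them with the datasheet conditions.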